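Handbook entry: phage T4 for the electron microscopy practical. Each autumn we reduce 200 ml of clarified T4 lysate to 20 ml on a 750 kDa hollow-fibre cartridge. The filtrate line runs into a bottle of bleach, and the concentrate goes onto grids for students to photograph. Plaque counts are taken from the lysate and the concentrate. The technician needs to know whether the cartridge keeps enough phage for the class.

Use the cartridge as usual. Its rating is nominal, so a little intact phage may pass. Such passage becomes a problem when the filtrate is meant to be noninfectious, because a few percent of a rich stock can still overwhelm a susceptible host. Here the filtrate goes into bleach, and a few percent lost costs only a few percent of the yield.

1. Concentrate tenfold within the manufacturer's pressure limits, which protect the fibres.
2. Drain the loop into the concentrate and record the final volume, since the tubing holds useful material.
3. Calculate recovery as (concentrate titre × concentrate volume)/(lysate titre × lysate volume). Titres alone would hide losses, because the volume has changed.
4. Stain and inspect one grid. The class needs intact particles that are easy to find, and this checks for them directly.
5. Accept the batch if the grid is good, and discard the waste after the required bleach contact time.

There is no reason to compare tighter membranes or test the filtrate on bacteria for this job.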